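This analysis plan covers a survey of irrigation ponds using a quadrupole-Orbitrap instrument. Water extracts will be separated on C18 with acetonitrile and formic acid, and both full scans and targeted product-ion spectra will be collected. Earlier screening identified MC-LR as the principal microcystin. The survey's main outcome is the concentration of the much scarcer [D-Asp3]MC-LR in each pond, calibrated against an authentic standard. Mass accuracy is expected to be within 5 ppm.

The conventional analysis would integrate the accurate-mass precursor and confirm it by retention time and the 135.1 fragment, but this cannot exclude coeluting isomers. MC-LR may occur with dmAdda variants that lack one methyl on the Adda backbone. Their formula is identical to the target's, so no gain in mass resolution will separate the precursors. They also give 135.1 and 213.1. We will therefore base the outcome on fragments whose masses depend on the position of the missing methyl.

1. We will isolate m/z 981.5 throughout the elution window and integrate the product near 539.3 as the quantifier. Identification will require a coincident 375.2 signal, with 599.4 as additional support. Accurate extraction masses will be checked with the standard.
2. From the same spectra, we will extract 553.3, 361.2 and 585.3. These counterparts differ by 14 Da, and their coelution with the target will be recorded as evidence of dmAdda variants.
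3. We will demonstrate separation from [Dha7]MC-LR, another source of 539.3. In the absence of its standard, MC-LR will indicate approximately where it elutes.
4. Quantitation limits will be established for the selective fragments. Because they are relatively weak, we will extend ion accumulation or concentrate extracts as required.
5. Pond extracts will be quantified independently on 539.3, 375.2 and 135.1. We will investigate any disagreement between the first two and treat an excess on 135.1 as a sign of unresolved isomers. Fortified blanks will not count as evidence of selectivity.
6. The primary outcome will be the qualified 539.3 concentration. Estimates from the precursor or 135.1 alone will be tabulated as summed isomers.

No fixed correction will be applied, because typical dmAdda abundance is unknown. These variants will be described as tentatively assigned, since authentic standards have not confirmed them, and fragmentation and elution order will be verified on our system.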